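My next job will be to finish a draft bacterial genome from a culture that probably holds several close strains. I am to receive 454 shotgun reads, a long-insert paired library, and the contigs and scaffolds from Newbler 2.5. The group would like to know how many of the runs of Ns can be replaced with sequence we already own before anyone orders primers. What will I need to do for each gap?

Many of the missing pieces will be repeats sitting among the unplaced contigs. In this kind of assembly, the middle of a repeat contig often suits several places while its tip suits just one. If I insist on agreement to the last base, I will throw away correct bridges. If I paste contigs together, I will double their overlaps and carry in sequence from another place. So I need to work from local alignments.

I will take the 1,000 bases facing the gap on each side and run BLASTN against every contig, keeping hits above 95% identity with E-values below 1e-10. After inspecting them, I will search again from each new contig until the two sides meet. A repeat stays available after I have used it. Depth will be only a hint, since mixed strains give several single-copy levels.

The decision that matters most concerns each disagreeing tip. I will search it by itself against the contigs. If it matches the flank of another copy, and reads anchored at my gap do not support it, I cut it and keep the unique flank. Otherwise I may have a strain variant or the wrong repeat, so both paths stay until long-insert pairs or PCR decide. Tips that agree stay intact. Every overlap goes into the consensus once.

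Then I want read pairs across both junctions. Where the flanks join with or without the repeat, I will test the insertion first, because mapping can miss a false deletion. Even at perfect overlaps I will look for clipped reads supporting a direct join.

I will also compare each fill with its mate-pair estimate. A long one may mean a strain lacks the insertion. A short one may mean tandem copies, so I will join two copies with 50 Ns and seek properly spaced pairs across them, which would show a tandem somewhere in the genome.

Fills that pass go into the scaffold. I will order primers for undecided paths, unsequenced gaps, short-motif arrays longer than the reads and unresolved ribosomal operons.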